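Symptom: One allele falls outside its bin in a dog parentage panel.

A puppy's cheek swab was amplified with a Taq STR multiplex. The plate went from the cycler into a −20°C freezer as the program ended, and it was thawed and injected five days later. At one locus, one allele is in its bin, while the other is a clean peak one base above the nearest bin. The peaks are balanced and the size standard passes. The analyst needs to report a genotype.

Assessment: A peak one base too long can arise when finished PCR product waits as an untreated liquid, on the bench or in a refrigerator. Under those conditions, Taq can add a further untemplated base after the normal A, sometimes until the original peak disappears. This plate, however, was frozen at once and stayed frozen until the run. Freezing halts that activity over a wait of this length, so the five days do not explain the peak. Handle it as an ordinary candidate microvariant.

Action:

1. Confirm that the positive control gives its expected genotype and that the peak is not pull-up from another dye.
2. Measure its offset from the neighboring bin and check that this exceeds your sizing tolerance.
3. Carry out the routine confirmation your laboratory requires for any off-bin allele.
4. Name the allele by the usual convention. For example, twelve full repeats plus one base is 12.1.
5. Compare the genotype with the dam and candidate sires as normal.

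No storage experiment or change to the PCR conditions is needed.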